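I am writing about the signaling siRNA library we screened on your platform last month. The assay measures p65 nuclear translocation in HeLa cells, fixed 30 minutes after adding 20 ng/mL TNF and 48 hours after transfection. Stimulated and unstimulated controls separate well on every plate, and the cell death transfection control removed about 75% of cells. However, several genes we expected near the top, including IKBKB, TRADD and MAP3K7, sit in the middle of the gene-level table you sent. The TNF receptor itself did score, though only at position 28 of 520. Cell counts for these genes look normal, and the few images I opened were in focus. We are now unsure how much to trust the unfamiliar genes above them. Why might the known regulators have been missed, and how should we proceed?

The likeliest explanation is that partial knockdown was masked by a saturating stimulus. At 20 ng/mL TNF and 30 minutes, residual signaling protein can still drive nearly full translocation, which would also explain the receptor's modest rank.

Incomplete delivery may add to this, since 75% killing suggests that up to a quarter of cells escaped effective transfection, and 48 hours may be too short to deplete stable proteins. Gene-level averaging can also hide one effective siRNA among weak ones, while IKKα can partly compensate for IKKβ.

I would first review the results by individual siRNA, where available, and rescore the existing images as the fraction of nonresponding cells. Then run a pilot with those three genes, TNFRSF1A and nontargeting controls at 0, 0.2, 1, 5 and 20 ng/mL TNF, at 48 and 72 hours, checking knockdown by western blot. If protein remains, improve transfection or change siRNAs. If the phenotypes emerge at lower doses, rescreen at one giving about 70 to 80% of the maximal response. CRISPR knockout is the fallback if good depletion still does nothing.

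Please treat the unfamiliar genes as unconfirmed, because seed-mediated off-target effects can outrank real regulators. Require normal cell counts and at least two independent siRNAs to agree, followed by rescue for those you pursue. A middling rank in this screen does not exclude a gene.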